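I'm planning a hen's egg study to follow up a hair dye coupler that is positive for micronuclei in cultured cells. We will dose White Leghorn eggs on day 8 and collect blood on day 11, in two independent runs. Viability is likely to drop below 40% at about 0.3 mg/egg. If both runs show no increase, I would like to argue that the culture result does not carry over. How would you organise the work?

Micronuclei appear when damaged cells divide, so a positive needs a dose that causes enough damage while the embryo survives. On day 8, some genotoxins become strongly toxic without raising the count. Benzo[a]pyrene does this, and potassium dichromate sometimes does, probably because toxicity restricts the dose too severely. Two negatives at your limit would therefore be insufficient to overrule the culture result.

Start on day 8 as planned, but reserve eggs in case counts are flat and strong toxicity falls below the working guide of about 1 mg/egg. Use them to repeat range-finding on day 9, increasing from your day-8 limit to the highest dose with at least 40% viability. Then treat fresh eggs just once on day 9, up to that dose, and score coded day-11 slides alongside solvent controls.

This schedule allows higher doses of both genotoxins and detects them, although each finding stands on a single follow-up. Eugenol, p-nitrophenol and resorcinol, all negative in vivo, stay negative, but the wider false-positive rate is unknown. Make your argument only if the coupler is also negative after day-9 dosing.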